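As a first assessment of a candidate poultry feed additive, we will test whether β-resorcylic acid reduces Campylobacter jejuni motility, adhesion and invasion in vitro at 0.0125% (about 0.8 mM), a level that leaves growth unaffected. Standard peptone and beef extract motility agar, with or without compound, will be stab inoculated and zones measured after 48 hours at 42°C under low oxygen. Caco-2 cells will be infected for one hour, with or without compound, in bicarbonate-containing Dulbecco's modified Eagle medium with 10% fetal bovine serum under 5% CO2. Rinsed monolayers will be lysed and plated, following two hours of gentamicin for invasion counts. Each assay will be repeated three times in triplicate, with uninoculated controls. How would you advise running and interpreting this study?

Because the additive is an acid, the first consideration is whether it could act simply by lowering pH. At 0.8 mM it releases about 0.8 mM of protons. Standard Dulbecco's medium contains about 44 mM bicarbonate, so under constant CO2 the shift should be only about 0.01 pH unit. The agar is less strongly buffered, but peptone and beef extract should hold the fall to a few tenths of a unit at most, as a rough estimate. Substantially impairing C. jejuni motility would probably require a fall towards pH 6 or below. Acidity is therefore an unlikely explanation, and a pH reading of the finished media is enough to document this.

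A second possibility is that fewer bacteria are recovered because the compound injures the monolayer or kills bacteria in the infection medium. That would require appreciable toxicity within one hour from a mild phenolic acid, in serum, at a concentration that permits normal growth. This is also unlikely, and can be confirmed by checking monolayer viability and plating the infection medium at the end of exposure.

The study can proceed as designed. Any solvent should be matched in the controls, plates should be poured to equal depth and stabbed with equal inocula, and confluent monolayers should receive the same multiplicity of infection from a fresh, motile culture. Motility is reported as zone diameter, provided control zones have not reached the plate edge. Counts without gentamicin represent total cell-associated bacteria, and counts after gentamicin represent internalised bacteria. Both should be expressed relative to the inoculum, with invasion also expressed per cell-associated bacterium to show whether entry falls beyond any loss of attachment.

Reductions can reasonably be attributed to β-resorcylic acid at a subinhibitory concentration. Since motility contributes to adhesion and invasion, all three could reflect one mechanism. A positive result would justify testing caecal colonisation in birds.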